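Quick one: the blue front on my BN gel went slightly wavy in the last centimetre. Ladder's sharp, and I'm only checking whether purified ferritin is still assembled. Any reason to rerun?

No, there's no reason to rerun. A slightly wavy front in the last centimetre is common on blue native gels, usually from a little uneven heating or from salt and detergent running near the dye. Your sharp ladder shows that the gel separated properly, and ferritin runs well above the affected region.

Look for a strong band around 440 to 480 kDa, which is the assembled 24-mer. If your ladder is NativeMark, its 480 kDa band is apoferritin, so you have a direct comparison. Fainter bands higher up are usually dimers or trimers of intact cages. If the main band is there without substantial material running much lower, your ferritin is assembled and you can carry on.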